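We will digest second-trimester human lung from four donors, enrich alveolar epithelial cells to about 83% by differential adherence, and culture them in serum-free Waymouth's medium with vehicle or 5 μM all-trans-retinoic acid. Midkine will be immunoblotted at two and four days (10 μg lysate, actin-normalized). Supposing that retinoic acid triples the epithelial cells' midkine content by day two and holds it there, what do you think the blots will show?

Your lysate will include the roughly 17% of cells that aren't epithelial, mostly fibroblasts, so it is worth asking how much of the band they could supply. If they contain as much midkine per cell as untreated epithelium and don't respond, a tripling becomes about 2.7-fold. Even at five times as much, you would still see about twofold. Hiding the response would take a far greater excess or substantial overgrowth, which is unlikely over four days without serum. Staining for cytokeratin and vimentin at harvest would confirm the mixture.

Midkine is also secreted, so a lysate can understate production. However, your supposition concerns cellular content, which is what you are sampling, so secretion doesn't alter the prediction.

I expect a midkine band at roughly 13–16 kDa that is about two and a half to three times stronger with retinoic acid than with matched vehicle, after actin normalization, at both two and four days. There should be little further rise between those days. Baselines will probably vary among donors, so compare each with its own vehicle and keep exposures in the linear range.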